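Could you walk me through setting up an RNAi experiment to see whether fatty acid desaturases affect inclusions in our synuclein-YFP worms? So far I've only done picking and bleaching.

Use feeding RNAi, which needs little beyond picking and bleaching.

1. Get sequence-verified HT115 clones for fat-5, fat-6 and fat-7, adding fat-1 to fat-4 for polyunsaturates. Include empty L4440 as your baseline and GFP RNAi, which also silences YFP, as a positive control.
2. Pour NGM with 1 mM IPTG and 25 µg/ml carbenicillin.
3. Grow clones overnight at 37°C in LB with 100 µg/ml ampicillin. Seed 200 µl per 6 cm plate and leave for one or two days at room temperature.
4. Bleach adults, hatch overnight in M9, and put about 50 L1s on each of three plates per clone at 20°C.
5. Once they lay eggs, move adults daily to fresh RNAi plates.
6. On adult days 1 and 5, mount 20 worms per condition on 2% agarose in 10 mM levamisole. Image head muscles with fixed settings.
7. Count inclusions blind in Fiji, and repeat on three separate occasions.

Record body size and total YFP too, since slower development or lower expression can mimic protection. If worms are stunted, start at L4 or dilute the bacteria with the empty vector strain.

Because fat-6 and fat-7 are so similar, either clone probably hits both, so use mutants to distinguish them. Check negative results by qPCR, and test fat-6 or fat-7 effects for rescue with oleate.

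Disrupting lipid synthesis can push even inert membrane-targeted proteins into puncta in yeast, though worms may differ. Before calling an increase specific to synuclein, repeat that RNAi in worms with similar levels of membrane-anchored GFP in muscle. If that forms puncta too, suspect a general membrane defect.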